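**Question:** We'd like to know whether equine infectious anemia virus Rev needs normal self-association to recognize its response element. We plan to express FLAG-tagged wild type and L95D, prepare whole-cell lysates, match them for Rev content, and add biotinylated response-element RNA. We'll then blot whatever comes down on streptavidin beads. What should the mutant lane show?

**Best answer:** Testing one function with one substitution can mislead, because the change may also disable something else and get the whole loss charged to your target. That requires the assay to depend on the second casualty.

Export assays do. L95D disrupts nuclear localization as well as self-association, so it fails even on short RNAs that tolerate poor multimerization. That's why export work calls for E109K, or L95D with an added nuclear localization signal.

You, however, are adding RNA to lysate. There's no nucleus to enter, and both proteins have equal access to the probe. L95D is known to retain response-element binding in lysates, so expect a band, as with wild type. Run the pull-down with the constructs you have.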